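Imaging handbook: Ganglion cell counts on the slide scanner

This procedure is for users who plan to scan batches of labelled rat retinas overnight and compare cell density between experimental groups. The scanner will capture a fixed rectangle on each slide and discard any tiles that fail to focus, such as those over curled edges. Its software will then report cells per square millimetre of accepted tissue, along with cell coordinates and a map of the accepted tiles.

1. Inspect the tile maps before using the reported densities. Clipped or rejected edges remove the part of the rat retina with the fewest ganglion cells, which raises the mean even for a perfectly dissected mount.

2. Plot accepted area by group and check the rims on the slides. This helps distinguish incomplete scans from small retinas, which need total counts or regions scaled to the disc-to-ora distance.

3. Where coverage differs, align the scans on the optic disc and the superior mark made at dissection. Stage coordinates do not correspond to anatomy.

4. Close the relief cuts by arranging pixels in 1 µm rings around the disc, ordered by angle from superior, and deleting the empty ones. Keep rejected tiles in place as missing data, because they occupy real tissue.

5. Retain only positions that were imaged successfully in every retina, and average each retina's density over them. All animals are then judged on one region.

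6. Compare groups on these values. Report the scanner's whole-scan densities with them, and specify which outer areas were excluded.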